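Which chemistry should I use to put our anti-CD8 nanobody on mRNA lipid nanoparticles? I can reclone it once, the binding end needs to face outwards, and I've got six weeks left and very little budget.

Use thiol-maleimide coupling to DSPE-PEG2000-maleimide, then post-insert the conjugate into preformed LNPs. Reclone with a C-terminal His tag, short flexible linker and single cysteine. The C-terminus lies opposite the binding loops, so they will face outwards. Express in the E. coli periplasm to form the internal disulfide.

Reduce with 1 mM TCEP for 5 minutes at room temperature or 15 on ice, since longer exposure can open that disulfide too. Desalt into HEPES saline with 1 mM EDTA, pH 7.0. Immediately add about four equivalents of freshly hydrated lipid, leave for two hours, and quench with cysteine. Check for a roughly 3 kDa shift on SDS-PAGE. A shift nearer 9 kDa suggests three lipids, which could spoil the orientation, so reduce more gently. Mostly unshifted protein suggests too little reduction or maleimide.

Incubate with neutral, dialysed LNPs at 37 °C for 30 to 60 minutes, trying 0.05, 0.1 and 0.3 mol% nanobody relative to total lipid. Remove free material on Sepharose CL-4B, then recheck size and encapsulation. Test reporter expression in PBMCs or splenocytes, as appropriate, against untargeted LNPs. Stain with a noncompeting CD8 clone, since the nanobody could mask your gate.

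Allow three weeks for cloning and expression, one for coupling and two for cells. Sortase is better if your lab already has the enzyme and acceptor lipid, or your nanobody has an extra, easily reduced disulfide. Put a sortase motif before the His tag now, and your one construct covers both routes.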